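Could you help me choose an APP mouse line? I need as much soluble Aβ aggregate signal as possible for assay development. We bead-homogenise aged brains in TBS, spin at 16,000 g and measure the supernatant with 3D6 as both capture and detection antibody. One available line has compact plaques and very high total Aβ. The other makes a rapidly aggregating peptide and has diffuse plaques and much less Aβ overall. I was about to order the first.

Pilot the diffuse-plaque line before ordering. At 16,000 g, compact cores mostly pellet, whereas loose deposits probably shed fragments that stay suspended. That line could therefore give more signal despite having less Aβ and fewer small oligomers. The evidence is limited, so extract both lines identically and compare supernatant volume multiplied by the dilution factor that reaches your target signal. Also respin a portion at 100,000 g, where the order may reverse. Choose the winner at the force you will actually use, and skip further clarification if most of its signal sediments.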